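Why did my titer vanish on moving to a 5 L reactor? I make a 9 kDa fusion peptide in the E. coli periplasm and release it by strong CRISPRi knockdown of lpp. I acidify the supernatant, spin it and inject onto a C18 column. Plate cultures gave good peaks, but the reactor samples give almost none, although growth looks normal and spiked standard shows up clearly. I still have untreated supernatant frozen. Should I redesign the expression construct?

Best answer: Acid extraction can miss nearly all the extracellular peptide in reactor cultures with strong Lpp knockdown, so your construct may be fine. These cells shed outer membrane vesicles that probably hold the product through acidification and leave with the pellet. Your spike was never inside one, so its peak says nothing about extraction. Plates can behave differently, possibly because reactor medium has extra magnesium and calcium that stabilize vesicles.

Thaw those supernatants and, without filtering, heat them in SDS sample buffer. Load several dilutions on a 10–20% Tricine gel alongside a purified peptide series and a preinduction sample. After Coomassie staining, read the intact band against the linear part of the standard curve. Micrograms in the band per microliter of original supernatant equals g/L.

If there is a clear band, report that titer, confirming identity by immunoblot or mass spectrometry if unsure. The vesicle explanation rests on one peptide in one host, so let your own gel decide. Return to C18 numbers only when they agree with it within replicate error across the whole run.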